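To measure how much people explore, psychologists count choices of the poorer of two options. But after the rewards swap, the poorer option is the old favourite, so someone with stubborn habits is scored as adventurous.

My other reading linked low spinal fluid proteins to brain scans suggesting damaged white matter. Large ventricles, the brain's fluid cavities, possibly generate that link by diluting the proteins while adding fluid signal to the images. Both measurements admit a second contributor.

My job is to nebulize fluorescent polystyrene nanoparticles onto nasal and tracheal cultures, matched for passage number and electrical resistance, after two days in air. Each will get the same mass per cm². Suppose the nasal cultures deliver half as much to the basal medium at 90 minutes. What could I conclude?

My readout may have a second contributor too, flattering whichever culture it favours. In place of habit or ventricle size, I have the depth of each culture's surface liquid. Alveolar lines can differ severalfold, and deeper liquid probably slows early crossing by diluting particles and starting them farther away. If my nasal layer is deeper, I could mistake that for sluggish cells. That's untested here, so I could claim only lower early delivery.

I'll measure depth on spares before exposure, by confocal imaging if the liquid is too thin or sticky to pipette. Then I'll assay surface washes, cells and basal medium separately at 90 minutes and 24 hours. If a deeper culture retains particles on top and then catches up, I'll vary depth, recheck the barrier, and see whether the lag follows.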